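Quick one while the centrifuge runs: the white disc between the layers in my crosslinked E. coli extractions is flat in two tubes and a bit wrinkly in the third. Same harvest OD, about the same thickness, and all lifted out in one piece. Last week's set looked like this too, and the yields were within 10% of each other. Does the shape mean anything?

No, the shape is very unlikely to mean anything. The disc is a soft mat of protein and crosslinked material, and it wrinkles easily with small differences in mixing or handling. Yours are equally thick and lift out intact, and last week's looked the same with matching yields, so carry on with all three.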